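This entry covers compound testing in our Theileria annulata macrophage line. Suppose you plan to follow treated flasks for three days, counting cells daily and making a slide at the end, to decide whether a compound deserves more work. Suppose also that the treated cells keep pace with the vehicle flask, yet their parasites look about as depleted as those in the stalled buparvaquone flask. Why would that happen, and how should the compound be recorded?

Parasite load and host growth can come apart. MC2646 at 1 µM reduces load about as much as buparvaquone while infected macrophage and B-cell lines grow normally for days, and its close relatives act similarly in macrophages over two days. The parasites left behind may suffice to sustain the cell, or treatment may free the cell from needing them for ordinary growth. Neither idea has been tested, and the procedure is the same under both.

1. Examine the parasites for every compound, including those in thriving flasks. This step matters most, because selecting on poor growth throws away active compounds that spare the host.
2. Set up 48-hour treatments at 10 µM, with vehicle and 50 ng/mL buparvaquone. Vehicle supplies the baseline, and buparvaquone shows that the run can reveal a reduction.
3. Label DNA with DAPI and parasite nuclei with anti-H3K18me1, so that your call does not rest on one stain.
4. Capture 30 fields per condition and calculate parasite nuclei per host cell. Dividing prevents a loss of cells from being mistaken for a lighter load in each cell.
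5. When revisiting a compound dismissed on growth, score at least 50 cells per condition in three experiments, since load varies between cells and between runs.
6. Read host numbers beside the parasite counts. If both fall, test uninfected cells, because the compound could be toxic.
7. If load equals vehicle, look at buparvaquone. A working control lets you write "no reduction at this dose and time", whereas a failed one calls for a repeat.
8. Describe a fall as reduced load. Counting does not reveal why the host keeps growing, whether the remaining parasites are alive, or whether an animal would be cured.
9. If both stains show a fall and host numbers equal vehicle, record a hit and keep the compound.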